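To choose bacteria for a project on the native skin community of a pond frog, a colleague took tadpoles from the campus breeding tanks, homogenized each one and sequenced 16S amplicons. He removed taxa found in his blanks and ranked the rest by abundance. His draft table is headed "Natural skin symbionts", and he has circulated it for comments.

The table shows what lives somewhere in or on tank-reared tadpoles, so neither "natural" nor "skin" is supported yet. Captive animals can be colonized by bacteria that wild ones lack. Such newcomers can be abundant, and they pass a blank filter because they really are on the animal. A homogenate also includes the long, densely populated gut, and a close 16S match to a known skin bacterium does not establish location.

He should mark every entry as unknown and sample several independent ponds, covering different developmental stages. At each pond he should rinse the tadpoles, take skin and gut samples with separate clean tools, and preserve them immediately. Both tissues should be sequenced directly, with blanks.

Taxa consistently found on wild skin belong in the table even if they never dominate. Those missing from adequately sampled wild skin should be scored absent for those ponds, however common they are in the tanks.

How much captivity changes this frog's skin is uncertain. He can check by sampling one wild cohort at capture and again after time in the tanks.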